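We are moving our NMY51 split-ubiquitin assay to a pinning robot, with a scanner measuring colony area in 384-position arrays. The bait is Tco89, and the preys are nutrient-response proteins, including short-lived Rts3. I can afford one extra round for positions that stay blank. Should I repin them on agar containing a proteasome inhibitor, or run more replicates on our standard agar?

Choose the inhibitor plates. Tco89 with Rts3 gives no signal on ordinary agar, probably because Rts3 is degraded, and replicates would repeat that miss. The pair does signal with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Put the whole mixture in selective and growth-control SD agar, and scan after three days at 30°C. Include a negative control prey, plain plates and DMSO/SDS-only plates, and immunoblot both fusions. Look for pair-specific growth only on the full mixture, with more prey protein. Leave blanks unresolved wherever an unstable prey's level fails to rise.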